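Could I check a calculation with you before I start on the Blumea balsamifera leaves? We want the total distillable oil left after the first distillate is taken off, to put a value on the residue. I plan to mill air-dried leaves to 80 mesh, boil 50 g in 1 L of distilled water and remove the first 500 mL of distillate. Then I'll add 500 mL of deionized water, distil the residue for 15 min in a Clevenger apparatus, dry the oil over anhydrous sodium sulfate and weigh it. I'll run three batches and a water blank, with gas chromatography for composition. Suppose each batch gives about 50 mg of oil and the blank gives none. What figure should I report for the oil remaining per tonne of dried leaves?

Think about an oil molecule still in the leaf after the first 500 mL has gone. It has already sat through a long boil, so it is probably a heavier sesquiterpene or is held in waxy tissue. When you add water, it cools, waits for boiling to resume, and then has just 15 minutes to diffuse out and reach the trap. Milling shortens its path but does not make it more volatile. Such oil usually takes hours to collect, so much of it will still be in the flask when you stop, potentially more than you recovered.

Any remaining borneol or camphor may also crystallize in the condenser, and some oil will stay on the glass and sodium sulfate. A few milligrams matter out of 50, although early stopping is probably the larger loss. Matching batches and a clean blank reveal neither.

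Your arithmetic gives 1.0 kg per tonne of original air-dried leaves, but report that only as oil recovered in 15 minutes, a lower bound that would undervalue the residue. For the total, collect timed fractions over several hours until another hour adds only a few percent, rinse the condenser and trap, and sum the masses. Each 50 mg adds 1 kg per tonne.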